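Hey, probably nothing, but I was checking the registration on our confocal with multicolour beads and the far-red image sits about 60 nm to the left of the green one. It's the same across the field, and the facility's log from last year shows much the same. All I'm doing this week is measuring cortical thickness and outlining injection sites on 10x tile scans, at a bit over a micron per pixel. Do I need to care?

No, you can carry on. At a bit over a micron per pixel, 60 nm is about a twentieth of a pixel, far below what a 10x objective resolves. Mouse cortex is roughly a millimetre thick, so your choice of where to draw the boundary will matter vastly more. A uniform shift also leaves distances measured within one channel unchanged.

A small, steady offset between green and far-red is normal for a confocal, and the agreement with last year's log suggests that the instrument is stable. There is nothing to correct or report.

It would only become relevant for high-resolution work, such as colocalising tiny puncta or measuring distances between labels. For that, image the beads with the objective you will be using, since the offset varies between lenses, and subtract the measured shift. For now, just note the value and objective and get on with your tile scans.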